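A hasty reader would suppose that a predatory bug given poor prey half the time eats half as many. When those prey alternate every two days with rich food, it eats far fewer, probably living on reserves between good meals.

Likewise, the protein p53 can seem resistant to oxidation by peroxide in cells raised on plentiful glucose, even if they are treated in plain buffer. Earlier feeding probably keeps their repair systems running. In each case, past nutrition shapes a test conducted without that food.

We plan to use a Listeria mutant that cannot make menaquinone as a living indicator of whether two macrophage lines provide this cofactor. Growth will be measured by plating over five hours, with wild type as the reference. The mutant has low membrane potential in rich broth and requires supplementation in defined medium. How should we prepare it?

Here too, an organism moves from one diet into a short test, where the benefits of the old diet may linger.

| Earlier food | Test | Misreading |
|---|---|---|
| Rich prey | Poor prey alone | The bug must be feeding well |
| High glucose | Peroxide in buffer | p53 resists oxidation |
| Rich broth | Macrophages | Both lines supply menaquinone |

A mutant that is plainly deficient in broth can still multiply normally in macrophages for hours, probably by reusing cofactor it brought along. Unlike a bug, which can simply be denied prey for a while, it needs some supply to give a usable culture.

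- Grow both strains overnight in defined medium with limiting menaquinone (try 25 ng/ml and check viability), and also with plenty.
- Test each in both lines, with and without a separately titrated add-back.
- Investigate host supply only if the depleted mutant keeps up unaided over many generations.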